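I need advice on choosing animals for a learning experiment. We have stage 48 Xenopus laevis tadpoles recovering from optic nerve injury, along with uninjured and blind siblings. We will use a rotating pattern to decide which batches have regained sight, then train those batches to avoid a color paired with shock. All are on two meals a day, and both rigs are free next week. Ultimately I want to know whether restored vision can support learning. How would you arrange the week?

Arrange it around two opposite feeding states: about 24 hours unfed for the pattern screen, and well fed for training. Your learning result depends on selecting the right batches, and on their usual meals many tadpoles may simply stay put. The screen's score is the proportion with a readable direction multiplied by the proportion of those going the right way. Inactivity in half a batch halves its score, so you could reject animals whose sight has returned. Ignoring inactive ones would base your choice on too few.

1. This week, rehearse the fast with spare animals, including injured ones, and verify that they remain well and mostly active. The interval is a rule of thumb from rearing at 16°C, and hunger may come earlier in warmer tanks.
2. On Monday, let every batch and both controls finish breakfast, then shift them to clean medium to remove suspended food. Cancel Monday's evening meal and Tuesday's breakfast.
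3. On Tuesday, 24 hours after the transfer, load three to five animals into each food-free 15 cm dish. Run triangles beneath the rim at about 18 degrees per second.
4. At 15 minutes, classify each as clockwise, counterclockwise or other, meaning stationary, colliding or crossing the middle. Switch direction, repeat after 15 more minutes, and take the mean of the two following fractions. Feed immediately afterward.
5. Select batches by comparison with your controls. Blind animals will score well above zero by circling at random. Before rejecting a batch, check how many were stationary and whether any food remained in their tank.
6. Give ordinary meals through Wednesday. This recovery time is reasonable, although it has not been tested.
7. On Thursday, feed just before training and leave food in every arena throughout. Hungry tadpoles fail to learn, so extending the fast would make restored vision appear useless.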